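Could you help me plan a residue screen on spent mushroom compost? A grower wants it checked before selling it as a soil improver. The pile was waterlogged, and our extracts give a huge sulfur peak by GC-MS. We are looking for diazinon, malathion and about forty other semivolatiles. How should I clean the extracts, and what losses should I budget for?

A quick answer would predict that copper destroys most of your diazinon and malathion, and could be wrong by tens of percentage points. Losses that severe are associated with fine powder. For coarse granules, budget on losing around 10–15% from solvent, with little difference between the two pesticides. I would try them ahead of tetrabutylammonium sulfite, which is more likely to leave part of a long list badly recovered.

Order high-purity copper in 10–40 mesh. After activation with concentrated hydrochloric acid, wash it in ultrapure water, methanol and dichloromethane, in sequence and three times apiece. Feed in half-teaspoons until the newest stays shiny. Chill the vials in the fridge overnight and replenish the copper if it darkens further.

Compost remains an unknown, so begin with three spiked extracts, each split into treated and untreated halves, plus a treated blank. Add internal standard last. Divide the treated normalized response by the untreated one, with native residues subtracted, and multiply by 100. Proceed if your targets survive and the sulfur signal disappears.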